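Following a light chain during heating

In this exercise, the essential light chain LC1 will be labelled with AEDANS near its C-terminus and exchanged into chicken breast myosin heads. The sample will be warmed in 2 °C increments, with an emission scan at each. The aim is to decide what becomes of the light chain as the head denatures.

A report that equates a blue step with burial overlooks release, since free AEDANS-labelled LC1 emits about 5 nm bluer than bound LC1.

Remove unreacted dye, then scan the free chain and unheated heads repeatedly, matching label site, buffer and temperature. Heat the free chain by itself as well. If it is ever the bluer sample, both explanations stand. Credit release only when independent evidence shows that it coincides with the step and explains its magnitude. Otherwise, report a thermal change around the label that could reflect either process.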